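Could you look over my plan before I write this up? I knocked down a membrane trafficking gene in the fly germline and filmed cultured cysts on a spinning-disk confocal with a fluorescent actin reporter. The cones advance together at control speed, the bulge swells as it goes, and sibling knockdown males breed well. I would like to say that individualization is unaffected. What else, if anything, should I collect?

Cones can move in perfect formation without wrapping the spermatids they pass. Even with big bulges and fertile males, roughly half the cysts could be failing, although evidence for such well-hidden failure is thin. Check yours by transmission electron microscopy. Section testes from several knockdown and control males, two to four days old. Since young cysts normally share cytoplasm, keep only central ones with differentiated mitochondrial derivatives. Give each cyst one score for individual membranes and another for cytoplasm removal. Decide your tolerance beforehand, and claim "unaffected" only if both per-male failure rates stay that close to controls.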